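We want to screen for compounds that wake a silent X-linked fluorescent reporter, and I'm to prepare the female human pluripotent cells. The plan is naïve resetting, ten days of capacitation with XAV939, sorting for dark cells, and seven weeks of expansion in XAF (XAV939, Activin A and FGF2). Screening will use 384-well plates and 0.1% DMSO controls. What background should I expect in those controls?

The assay needs a recently imposed state to survive many divisions after I've selected for it. Keeping one of the original ingredients in the medium feels like insurance, but getting a state started says little about what sustains it. Any spontaneous reversal will be in the wells before treatment begins.

My dark cells depend on an inactive X, and XAF happens to hold it poorly. Roughly a quarter of cells are eroded by three weeks, and XIST is lost by seven, although it persists in E8. Those sizes come from just one line. The cause is unknown, and the media differ too widely to blame XAV939. I can't predict this particular reporter's response, but I should expect raised background, and any hits might work only on a chromosome whose silencing is already failing.

So I'll expand in E8, on Geltrex in 5% oxygen with daily feeding, and screen as early as numbers allow. I'll freeze stocks and save RNA and coverslips at the end of capacitation. Baseline, three-week and screening-day cells will get H3K27me3 staining with XIST and XACT RNA-FISH. Erosion means that the XIST cloud and H3K27me3 domain are both missing, while two XACT signals alone are compatible with fresh inactivation. Even in E8 I'll allow for about a tenth eroded at three weeks, and go back to the freezer if that keeps climbing.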